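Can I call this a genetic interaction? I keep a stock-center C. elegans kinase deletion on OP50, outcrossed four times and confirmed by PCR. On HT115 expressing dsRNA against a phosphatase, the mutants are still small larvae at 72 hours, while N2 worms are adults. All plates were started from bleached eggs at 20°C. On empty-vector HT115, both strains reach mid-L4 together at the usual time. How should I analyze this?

Most people would first compare each strain on RNAi with the same strain on empty vector, and that is right here.

A mutant that slows after leaving OP50 sometimes has a background mutation exposed by the food itself. The copper importer mutation in RB2355, for example, is nearly silent on OP50 but severe on HT115 without any RNAi. That is why outcrossed lines are checked on pure HT115 against an independent allele, with bleaching to remove OP50, as little as 1% of which can mask the defect. Your bleached mutants, however, develop on schedule on empty vector. The diet is not causing this delay.

Go ahead and measure time to mid-L4 for all four groups in three independent replicates. Fit a model with genotype, RNAi treatment and their interaction, using replicate means as the observations. Taking logarithms of the times tests whether the knockdown slows the mutant proportionally more than N2. If it does, report an enhancement, and confirm it with a second allele as you would any hit.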